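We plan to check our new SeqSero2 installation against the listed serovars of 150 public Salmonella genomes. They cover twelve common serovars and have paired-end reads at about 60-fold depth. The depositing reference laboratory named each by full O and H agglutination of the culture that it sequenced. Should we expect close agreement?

Whenever downloaded labels serve as the standard, I ask how they were made. If they are another machine's predictions, they may fail to repeat, and the tool on trial takes the blame. Precomputed Salmonella serovars can conflict with a local run of the very same program about 5% of the time, for reasons still unknown, and it takes antigen-gene trees and genome clustering to sort that out.

Your names, though, come from antisera applied to the sequenced cultures. That is the reference method by which serovars are defined, and comparing with it is the standard way to validate a predictor. Expect agreement for the large majority of these common serovars, with perhaps a few exceptions, since carrying an antigen gene doesn't guarantee expressing it. Go ahead and score your calls directly against the listed names.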